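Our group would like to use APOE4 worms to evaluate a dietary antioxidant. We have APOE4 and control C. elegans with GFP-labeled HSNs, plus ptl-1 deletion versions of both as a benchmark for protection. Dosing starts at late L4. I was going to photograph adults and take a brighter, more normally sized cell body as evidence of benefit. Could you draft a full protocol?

Judge the compound by the fraction of abnormally routed proximal axons, and require egg laying to improve too. Soma appearance can change independently of function. Your benchmark illustrates this, since ptl-1 deletion alone makes the cell body look bigger and fainter without increasing internal hatching.

1. Assign each strain to compound and vehicle. Give all imaging groups FUdR from mid-to-late L4. Larvae hatching inside may distort the HSN, and excluding those mothers would remove the sickest animals.

2. Keep siblings on matching plates without FUdR, and record the fraction with internal hatching.

3. On adult day 3, image about 80–100 sterilized worms per group and code the files.

4. Study the roughly 11 µm between soma and vulval muscles in reference controls. Accept both a thin, directly ventral axon and a thicker anterior segment that turns ventrally at a right angle.

5. Mark any extra turn near 90°, atypical stretch near 45° or anterior hook as abnormal, even in an intact axon. Divide abnormal by scored axons and compare compound with vehicle by chi-squared test. Trace lengths as support, since affected axons tend to be longer.

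6. Make a separate blind count of blebs, beads and absent processes or cells, which may or may not be prominent in your strains. Both APOE4 and the deletion weaken GFP, so seek apparently missing somas by differential interference contrast.

7. Check that each readout orders the groups roughly as internal hatching does. Compound-only and deletion-only groups should resemble controls.

8. Image L4 and day 1 animals, measuring soma distance from the vulva and nerve cord. Normal early paths and positions argue against a guidance error.

This scoring rests on one laboratory's qualitative, population-level evidence, so step 7 is essential when extending it to a compound. Describe any benefit as reduced age-related axon dysmorphia, because shape does not tell you whether cell death was prevented.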